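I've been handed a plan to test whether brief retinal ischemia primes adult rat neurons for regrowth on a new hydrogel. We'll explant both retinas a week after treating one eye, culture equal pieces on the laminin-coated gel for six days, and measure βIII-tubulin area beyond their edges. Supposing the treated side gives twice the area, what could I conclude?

Every stained pixel would be called axon on the word of one antibody. Identity markers are often shared with lineages that nobody examined when the marker earned its reputation, and those lineages then enter the tally under the wrong name. I remember that CD115, used to count macrophages from the mouse abdomen, also catches apparent dendritic cells, and a further stain is needed to separate them.

My equivalent would be non-neuronal cells spreading over the gel. If there were more on the treated side, I'd overrate priming, or report it where none existed.

That is a known problem on laminin: ischemia increases the migration of Müller cells and astrocytes, and some express βIII-tubulin. How much they contribute on our gel needs measuring. From a doubling alone, I could report only more labeled area, reflecting axons, glia or both.

To claim priming, I'll include the glial marker GFAP and count thin, continuous, tubulin-positive, GFAP-negative fibers crossing a line 200 µm out. The GFAP test must apply at the line too, since glial processes may reach it. I'll score blind, average five to eight explants per retina, and see whether treated eyes still exceed their partners.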